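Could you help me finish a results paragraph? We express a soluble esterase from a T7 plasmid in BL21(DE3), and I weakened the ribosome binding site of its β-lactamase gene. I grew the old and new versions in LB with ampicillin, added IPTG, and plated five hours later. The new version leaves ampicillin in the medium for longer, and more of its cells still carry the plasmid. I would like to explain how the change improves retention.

First repeat the experiment with no ampicillin in the broth, alongside cultures containing it, both induced and uninduced. Calculate retention as selective colonies divided by plain-agar colonies, then subtract old from new in each condition. Credit longer selection only if that gain shrinks without the drug. It may well stay the same, because even slowly degraded ampicillin can be exhausted early in induction. In that case, write that the gain is independent of selection and probably reflects the lower burden of making β-lactamase, which remains unproven. Report drug stability separately.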